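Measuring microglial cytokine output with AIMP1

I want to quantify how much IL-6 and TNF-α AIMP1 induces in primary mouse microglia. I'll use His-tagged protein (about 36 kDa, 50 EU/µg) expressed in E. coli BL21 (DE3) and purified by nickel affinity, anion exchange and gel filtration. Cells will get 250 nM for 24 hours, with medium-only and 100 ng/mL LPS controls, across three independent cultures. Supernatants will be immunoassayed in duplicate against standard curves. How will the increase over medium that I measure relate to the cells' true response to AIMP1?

Let's work out what goes into each well. At 36 kDa, 250 nM is 9 µg/mL of protein. Multiplying by 50 EU/µg gives us 450 EU/mL of endotoxin. At roughly 10 EU per nanogram, we are adding about 45 ng/mL of LPS, nearly half our positive control.

Could we ignore that? Primary microglia respond to around 0.1 to 1 ng/mL, and tens of nanograms per millilitre often drive near-maximal IL-6 and TNF-α release. Our medium-only wells lack this contaminant, so subtracting them removes none of its effect. Nor can we simply subtract a matched LPS response, because the two stimuli may saturate or synergise.

So our increase over medium will probably greatly overstate the response to AIMP1, and could approach the LPS control even if the protein does nothing. We need endotoxin removal or mammalian expression, aiming for roughly 0.01 EU/µg or less, which leaves about 0.1 EU/mL. We should then retest the protein and include LPS matched to the residual level, plus a protease-digested preparation. Polymyxin B offers a supporting check, but we shouldn't rely on it to rescue this batch.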